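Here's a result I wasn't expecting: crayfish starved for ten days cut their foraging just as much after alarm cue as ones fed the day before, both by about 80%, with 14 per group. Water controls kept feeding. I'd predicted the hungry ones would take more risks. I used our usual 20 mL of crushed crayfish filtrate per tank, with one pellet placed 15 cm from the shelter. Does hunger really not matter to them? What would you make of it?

Hunger may well matter, but my best bet is that your cue was strong enough to override it. Crushed crayfish at a high dose signals immediate danger, and hunger effects tend to show at intermediate risk. One pellet is also little reward for leaving shelter. I'd try the following, in order.

1. Pilot a dilution series on fed animals, using full strength, 1:10, 1:100 and 1:1000, all in 20 mL. Choose a dose that cuts foraging by about half, then repeat the comparison with water controls for both hunger levels. With northern crayfish, you can keep donor variation from shifting that dose by running both stages on one pool of rinse from the cut surfaces of three donors, frozen immediately in daily aliquots at minus 20 °C. Freezing may not work everywhere, so check thawed against fresh cue at your chosen dilution.
2. Check that the fast worked by comparing latency to feed and amount eaten without cue. Crayfish tolerate fasting well, especially in cool water, so if the groups look alike, extend it to about three weeks.
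3. If they differ in appetite but still respond alike to weak cue, offer a richer reward, such as a piece of fish.

If you have video, first score time to leave shelter and resume feeding, since hungry animals may stop just as sharply but recover sooner. Check the confidence interval on the group difference too, because 14 per group could miss a moderate effect. For now, you can say that fasting had no detectable effect at this dose.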